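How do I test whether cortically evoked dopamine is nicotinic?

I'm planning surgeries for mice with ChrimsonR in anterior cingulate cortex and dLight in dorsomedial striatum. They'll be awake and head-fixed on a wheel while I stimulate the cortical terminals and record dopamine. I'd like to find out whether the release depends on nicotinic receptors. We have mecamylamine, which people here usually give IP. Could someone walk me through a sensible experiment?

Plan on infusing it at the recording site. In this preparation, 10 mg/kg IP leaves dopamine evoked from frontal terminals essentially unchanged half an hour later, whereas local infusion takes away about 60%. With IP alone you would call the response non-nicotinic and probably be wrong. A sensory control won't protect you, since the same injection cuts visually evoked dopamine by more than half.

The reason for the gap isn't settled, and the procedures differ in dose, delay and handling too, so copy the whole recipe before adjusting anything.

1. Implant an optofluid cannula. It combines an optical fiber with a drug channel, letting you stimulate, record and infuse in one place.
2. Take 7.5 minutes of baseline, with a stimulus every 30 seconds. Use 625 nm light at 5.5 mW, giving one, three or ten pulses of 10 ms each, with trains at 20 Hz.
3. Start mecamylamine at 2 µg/µL and 0.06 µL/min. Let it flow for about 10 minutes, then record again with the same stimuli.
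4. Run matching saline infusions in the same mice in separate sessions.
5. For each pulse number, divide the retest response by its baseline and compare drug with saline. Expect about 40% to remain under the drug at all three pulse numbers.
6. To check specificity, try infusing a chemically unrelated nicotinic blocker such as DHβE. If both drugs lower the response more than saline does, that points to a nicotinic component. If only mecamylamine does, an off-target effect remains possible.

Should the infusion spare your optogenetic response, see whether it reduces dopamine evoked by a visual stimulus. A reduction tells you the drug arrived, though the block could still be partial.

Since you haven't done the surgeries yet, order the optofluid cannulas now and make infusion versus saline your main comparison.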